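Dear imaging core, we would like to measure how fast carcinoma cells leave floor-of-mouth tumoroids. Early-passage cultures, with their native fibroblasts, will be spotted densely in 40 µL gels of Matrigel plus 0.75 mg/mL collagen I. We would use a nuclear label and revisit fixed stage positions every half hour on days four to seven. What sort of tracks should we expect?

Thank you for the details. Tracking against fixed coordinates assumes that the ground stays put, and your sample contains cells able to shift it. When a scaffold is reeled in, everything attached travels with it, and software records that ride as migration.

Your fibroblasts will respond to the collagen by pulling on it, probably by way of integrins. From about day five, we would expect tracks to bend inward together and cells to leave focus. Outward speed would be underestimated, and you might even report that invasion reverses.

Adding collagen to these crowded cultures can destroy the gel right in the middle of your booking. Please cast it from Matrigel alone, at 4 mg/mL, and supply the stimulus to invade in the liquid above. Use a 1:1 blend of complete Endothelial Cell Growth Medium 2 and filtered medium conditioned by cancer-associated fibroblasts, because plain serum medium will leave you little invasion to track. Before reserving the microscope, carry a few untreated wells from each isolate to day seven and check that their gel edges have not moved.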